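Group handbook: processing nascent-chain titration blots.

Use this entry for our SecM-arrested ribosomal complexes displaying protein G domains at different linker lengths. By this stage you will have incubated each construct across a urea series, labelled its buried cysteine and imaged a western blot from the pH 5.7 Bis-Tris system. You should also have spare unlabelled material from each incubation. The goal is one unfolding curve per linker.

1. Run the spare material to map peptidyl-tRNA positions. Even in SDS, this species may run ahead after intermediate urea treatments. Map every construct, because the evidence covers only one protein system.
2. Load RNase A-digested portions beside it. If these align, the offset comes with the tRNA and should not be recorded as proteolysis or unfolding.
3. Troubleshoot any remaining misalignment, since partial digestion, cleavage or uneven running could be responsible.
4. Centre each measurement box on its own band before calculating labelled fractions, because copying boxes straight across can miss signal.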